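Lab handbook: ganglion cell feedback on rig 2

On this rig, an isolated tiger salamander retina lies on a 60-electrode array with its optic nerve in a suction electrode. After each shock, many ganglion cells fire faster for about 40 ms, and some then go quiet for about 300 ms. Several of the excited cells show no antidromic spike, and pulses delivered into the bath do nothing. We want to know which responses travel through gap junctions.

The usual reading credits the burst to coupling, but neither observation excludes excitability changes caused by nerve stimulation.

1. Score burst and pause separately against baseline, because their causes may differ.
2. Record the same cells in 100 µM meclofenamic acid, which blocks gap junctions.
3. Confirm that the pause disappears, since this shows that the drug acted.
4. If the burst survives, as expected, do not attribute it to coupling. Call altered intrinsic excitability plausible but unproven, because blockade may be incomplete and chemical synapses and efferent fibers remain untested.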